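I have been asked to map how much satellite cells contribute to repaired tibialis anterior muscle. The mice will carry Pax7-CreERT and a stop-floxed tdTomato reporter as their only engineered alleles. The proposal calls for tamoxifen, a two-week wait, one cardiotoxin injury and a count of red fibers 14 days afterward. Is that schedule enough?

What has to be true on the day of injury? In an inducible knockout, I would need both the gene and its product gone. Those can come apart: CaMKII can linger in quiescent satellite cells three months after tamoxifen. For that kind of job I would compare recombination and protein in freshly sorted cells from resting and regenerated muscle, and consider a preparatory injury if the protein fell only after repair.

Here, though, Cre just removes a stop cassette. My signal is newly made tdTomato, and there is no old protein to get rid of. Recombined cells turn red, pass the active reporter to their descendants and label the fibers they fuse into. An extra injury would cost eight weeks and label fibers before the repair I want to follow.

I need the ordinary checks. I will score the fraction of Pax7-positive cells that are red in uninjured muscle, and include mice without tamoxifen to measure leak. With good labeling, I will injure once and count at day 14 as proposed.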